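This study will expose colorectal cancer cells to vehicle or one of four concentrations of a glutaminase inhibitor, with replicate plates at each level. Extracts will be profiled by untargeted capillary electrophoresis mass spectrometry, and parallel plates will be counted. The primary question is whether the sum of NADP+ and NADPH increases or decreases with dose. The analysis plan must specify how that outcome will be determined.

The profiling trend will be provisional, because untargeted measurements can invert an NADP change despite replication and controls. The only evidence is one unexplained case in lung cancer cells, so this platform and cell type will be checked directly.

Fresh cultures across the doses will be rapidly quenched and extracted cold. Both cofactors will be quantified separately by calibrated, targeted LC-MS, and both datasets normalized to cell number. Concordant trends will be reported. For discordant trends, we will report the targeted result and the discrepancy, unless unequal recovery across doses could explain that result, in which case no direction will be claimed.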